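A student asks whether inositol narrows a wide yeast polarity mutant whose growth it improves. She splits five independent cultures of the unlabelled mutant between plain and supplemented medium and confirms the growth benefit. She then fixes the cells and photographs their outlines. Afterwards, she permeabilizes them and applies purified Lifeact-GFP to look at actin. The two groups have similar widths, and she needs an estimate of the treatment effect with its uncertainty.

A measured width arises from the mutant's baseline, whatever acted during growth, and random variation. Write untreated width as B − L and treated width as B − L − S + M, omitting noise. Here B is baseline width, L is narrowing caused by a reporter, S is narrowing caused by the supplement alone, and M is the part of that response lost when the reporter is present. Subtraction gives S − M.

When living cells express Lifeact-GFP, it can alter actin dynamics and partly correct shape, so M may be positive. Finding S then requires cells grown without the reporter.

In this experiment, Lifeact-GFP touched the cells only after they had been fixed and photographed. Both L and M are therefore zero, and the ordinary difference estimates S directly.

For each culture, calculate d as untreated mean width minus treated mean width. With five pairs, the 95% confidence interval is mean(d) ± 2.776 × SD(d)/√5. A tight interval around zero supports improved growth without appreciable narrowing, and she can report it as it stands.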